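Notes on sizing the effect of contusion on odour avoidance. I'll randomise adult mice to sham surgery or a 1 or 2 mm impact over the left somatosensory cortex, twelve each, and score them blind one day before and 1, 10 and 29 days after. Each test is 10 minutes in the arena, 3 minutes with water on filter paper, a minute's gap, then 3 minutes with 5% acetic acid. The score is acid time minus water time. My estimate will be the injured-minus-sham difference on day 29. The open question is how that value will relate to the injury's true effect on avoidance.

Acid always follows water, so fading interest in the filter paper could count as avoidance, and by day 29 every mouse will be on its fourth test. Shams have the same order, experience and surgery, however, so those shared effects drop out of the group difference. Randomisation and blind scoring cover allocation and observer bias.

Could injured mice simply move less and so seem to avoid the paper? Each mouse's water time absorbs a general shift in exploration, and it would take a large loss of activity to compress the score appreciably. That is plausible on day 1, but ordinary walking and sniffing should have largely recovered four weeks after a unilateral cortical contusion.

With twelve per group, the 95% interval will be roughly ±0.85 of the between-mouse standard deviation, so small effects may go unresolved. Within that sampling error, the day 29 difference should match the true effect of each impact depth on avoidance. Taking time as time spent at the paper, a negative value means stronger avoidance after injury.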